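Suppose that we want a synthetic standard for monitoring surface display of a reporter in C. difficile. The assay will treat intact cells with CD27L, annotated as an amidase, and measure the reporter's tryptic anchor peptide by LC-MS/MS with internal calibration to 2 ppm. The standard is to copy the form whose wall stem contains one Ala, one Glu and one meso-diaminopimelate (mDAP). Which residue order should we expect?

Mass drift is the usual worry, but internal calibration takes care of that.

The weaker point is that an arrangement is being inferred from a measurement that several arrangements could satisfy. Whatever lands at the anticipated position gets credited to the anticipated substance. In fluorescent labelling of DNA nicks, for instance, impurities in the dye stock can run with the DNA on a gel and be counted as incorporated label.

Here the anticipated substance is a tripeptide starting at L-Ala, since an amidase cuts between that residue and the sugar. Its double is a tetrapeptide that has lost L-Ala but kept its final D-Ala. Each adds 372.164 Da. We could therefore buy the wrong isomer, confirm its mass perfectly, and build the assay around fragments that the real analyte scarcely produces.

Which isomer prevails has to be learned by observation. Anchors released from intact C. difficile by CD27L can lack L-Ala, so expect D-Glu first and alanine last. The evidence is narrow, and the enzyme making that cut is unknown.

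Before ordering, search a pilot digest for trimmed and untrimmed stems and fragment the anchor peptide. The trimmed form should lose 129.043 Da while retaining alanine, and also lose C-terminal alanine as 89.048 Da. The untrimmed form should lose 71.037 and 200.080 Da. Order the isomer supported by several ions that the reporter's own residues cannot explain.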